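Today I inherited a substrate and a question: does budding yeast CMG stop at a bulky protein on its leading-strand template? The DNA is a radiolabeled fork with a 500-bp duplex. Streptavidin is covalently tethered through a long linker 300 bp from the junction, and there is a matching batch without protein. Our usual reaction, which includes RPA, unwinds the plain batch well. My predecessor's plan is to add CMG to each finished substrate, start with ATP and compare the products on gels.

The essential step is to run matched time courses on the two substrates, and I can do that with the protein already in place.

I did stop to consider the order. On a fork of only about 50 bp, a protein bound beforehand through a short biotin linker can lower the yield, apparently by getting in the way of CMG loading. In that situation I would load the helicase before adding the obstacle. Here the protein is tethered 300 bp away, roughly 100 nm along the DNA, so the loading site is clear. The covalent tether also means it cannot drift off as streptavidin does from biotin-dT in a duplex. The inherited plan stands.

1. I'll run both starting materials on a gel to see what fraction of the modified batch carries protein, since any unconjugated DNA will unwind freely.
2. I'll incubate equal amounts of each with the same CMG preparation and ATPγS under our usual loading conditions.
3. I'll start unwinding with ATP and supply RPA as we normally do, to keep the long strands from reannealing. A tube of each without ATP will give the background.
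4. I'll withdraw samples from early in the reaction until well after the plain substrate levels off, because a single endpoint could conceal a pause.
5. I'll stop each sample with SDS and EDTA and separate the products on a native gel without heating.
6. For each lane, I'll divide the released-strand signal by the total signal, subtract background and plot the result against time.

I expect strong inhibition, because CMG tracks along the leading-strand template. If product stays low on the conjugated DNA while accumulating on the plain DNA, I'll report that the protein impedes the moving helicase. There is no reason to rebuild this substrate so that the protein can go on later.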